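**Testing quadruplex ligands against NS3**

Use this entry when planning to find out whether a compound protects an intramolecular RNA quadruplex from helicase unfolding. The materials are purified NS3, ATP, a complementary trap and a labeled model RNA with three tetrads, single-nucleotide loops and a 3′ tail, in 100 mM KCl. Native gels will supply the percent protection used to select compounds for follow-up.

The usual first move is to look for less duplex with compound present. However, NS3 makes substantial duplex from this RNA preparation as its intermolecular quadruplex declines, without measurably depleting the intramolecular form. Reduced product therefore need not mean that the intended fold was protected.

1. Begin with compound-free reactions, with and without NS3, sampled from time zero. Protection requires some unfolding to prevent.
2. Include folded RNA without protein and a duplex marker to help identify the bands.
3. Divide each band by total lane signal. Count slow bands, because excluding them exaggerates duplex.
4. Calculate E, the drop in intramolecular fraction with NS3 minus its drop with trap alone. Blank-corrected duplex cannot substitute, as it still contains product from enzyme-disrupted intermolecular RNA.
5. If E is reproducibly above zero, repeat with compound and calculate protection as 100 × (1 − E with compound / E without). This ties the score to the intended fold.
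6. If the band is flat, as expected for this design, there is no loss to inhibit. Enter "no detectable net intramolecular unfolding" and do not score protection with this substrate.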